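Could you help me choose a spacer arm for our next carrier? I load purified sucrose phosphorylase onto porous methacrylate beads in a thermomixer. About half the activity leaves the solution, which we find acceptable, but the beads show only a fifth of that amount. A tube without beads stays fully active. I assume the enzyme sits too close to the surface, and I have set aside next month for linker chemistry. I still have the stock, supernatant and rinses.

First establish how much enzyme is on the beads. Agitation with beads can inactivate enzyme that never binds, even when the bead-free tube is stable. Your yield could be nearer a quarter and your effectiveness nearer two fifths, which would change your priorities. Errors that large are documented only narrowly, so test your own samples.

1. Check for precipitate, which would pass for bound enzyme. Then measure total protein offered (P₀) and recovered in supernatant plus rinses (P₁), blanking with buffer shaken with beads.
2. Divide your original activity totals by these amounts to get the starting and final specific activities, a₀ and a₁. A decline beyond replicate error indicates inactivation in solution.
3. Recalculate yield as (P₀ − P₁)/P₀ and effectiveness as total bead activity/[(P₀ − P₁) × a₀].
4. If effectiveness remains poor, spacers are worth trying. If yield is the weaker figure, spend the month improving binding.
5. If specific activity declined, also try slower mixing. Compare units per gram of beads, because faster mixing may still give the better catalyst.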